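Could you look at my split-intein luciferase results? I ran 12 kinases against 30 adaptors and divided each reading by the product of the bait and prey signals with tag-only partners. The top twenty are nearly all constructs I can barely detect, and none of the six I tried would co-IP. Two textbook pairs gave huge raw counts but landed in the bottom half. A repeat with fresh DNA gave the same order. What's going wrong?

Your normalization is most likely overcorrecting. Background can rise much less than proportionally with the product of the tag-only signals, so dividing by it inflates faint pairs while penalizing bright ones. That bias would repeat with fresh DNA.

Pick a few dozen pairs unlikely to interact, spanning your range of products. Since kinases and adaptors often bind, you may need a rerun with unrelated partners added. Exclude readings within three standard deviations of blanks. Using only the negatives, fit log(signal) = a + b × log(product), where b well below one confirms overcorrection. Rank every pair by its distance above that line, with a cutoff near the negatives' 95th percentile. Alternatively, if most pairs don't bind, median-polish the log counts to remove each kinase's and adaptor's general brightness.

Negatives left out of the fit should score near zero throughout, and the textbook pairs should rise. If those stay low, check their controls for high spontaneous splicing, and reduce DNA if you find it.

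Treat barely detectable constructs as untested until retagging or more DNA rescues them, and co-IP a few new leaders alongside a textbook pair.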